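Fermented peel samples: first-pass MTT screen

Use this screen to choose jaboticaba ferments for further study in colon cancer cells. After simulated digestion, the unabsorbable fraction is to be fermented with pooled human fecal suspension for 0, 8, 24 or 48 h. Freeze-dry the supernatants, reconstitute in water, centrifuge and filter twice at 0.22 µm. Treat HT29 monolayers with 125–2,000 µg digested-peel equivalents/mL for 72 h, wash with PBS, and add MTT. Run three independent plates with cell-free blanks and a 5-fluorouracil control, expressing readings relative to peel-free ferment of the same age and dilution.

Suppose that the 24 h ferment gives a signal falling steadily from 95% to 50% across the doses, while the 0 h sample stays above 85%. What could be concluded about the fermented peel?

Let's imagine that we pick the 24 h ferment and it disappoints in follow-up. What could our controls have missed? Fecal supernatant contains bile acids, ammonia and other irritants, but we divide by peel-free ferment of the same age and dilution, so that shared burden is accounted for, provided those reference wells retain a healthy signal.

What remains is something the peel adds during fermentation, perhaps enough acid or salt to harm any cell. At 2 mg/mL, we might roughly estimate several millimolar short-chain fatty acids. That is small against medium at about 300 mOsm and largely within its buffering capacity, so crude acid or osmotic injury is unlikely to halve the signal. Butyrate approaching a millimolar, together with phenolic metabolites, could plausibly inhibit HT29 cells, and that is the kind of activity we are screening for. MTT cannot tell us whether it reflects slower growth, death or reduced metabolism.

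Could the polyphenols interfere with MTT directly? We wash first and have cell-free blanks, and residual reducing compounds would tend to raise the signal, so they would not explain this fall.

We can conclude that 24 h of fermentation yields peel-dependent activity that lowers HT29 MTT signal with dose, reaching half at about 2,000 µg equivalents/mL, while unfermented material does little. That justifies taking this ferment forward. Cell counts, a death marker and non-cancerous colon cells would then establish whether we can call it antiproliferative or selective.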